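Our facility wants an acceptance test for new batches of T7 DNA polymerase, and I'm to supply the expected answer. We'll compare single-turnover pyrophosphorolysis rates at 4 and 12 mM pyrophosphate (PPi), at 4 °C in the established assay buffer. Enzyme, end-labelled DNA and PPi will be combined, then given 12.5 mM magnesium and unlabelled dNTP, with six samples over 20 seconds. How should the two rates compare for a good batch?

Raising this substrate also removes a cofactor and oversteps solubility, so my instinct is to predict a drop. But a precipitate that forms after sampling can't affect the samples, and a shortage that slows only a fast step may scarcely alter the total time.

If I treated 12 mM PPi as instantly precipitating and starving the enzyme of magnesium, I'd write a specification that good batches would fail.

In fact, the two first meet at the start, and the roughly 30-second delay outlasts our sampling. This enzyme is also known to stay on one hyperbola through 12 mM under these conditions. That's probably because nucleotide release, at 1.7 s⁻¹, is far slower than chemistry, at 140 s⁻¹.

I'll therefore specify a rate about 1.6 times higher at 12 mM, roughly 0.14 against 0.08 s⁻¹, with no metal-occupancy scaling. The test sheet will require magnesium to go in last and sampling to end by 20 seconds, with a blank confirming that the mixture stays clear that long.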